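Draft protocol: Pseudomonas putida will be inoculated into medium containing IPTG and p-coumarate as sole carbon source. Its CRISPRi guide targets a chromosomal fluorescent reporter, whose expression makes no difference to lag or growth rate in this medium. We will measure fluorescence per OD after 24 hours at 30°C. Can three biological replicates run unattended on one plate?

Comments: Repression begins before the population expands, which matters whenever cells that escape a treatment multiply faster than those that respond. This may explain why silencing pcaIJ, needed to consume p-coumarate, slows growth more when begun in early exponential phase, with about three doublings left, than at inoculation. That schedule would require a mid-run addition.

Your reporter has no bearing on growth, however, so poorly silenced cells gain nothing on their neighbours. The plate can run unattended.

1. Grow three independent precultures each of the targeting and non-targeting strains.
2. Inoculate directly into IPTG medium, and include blanks.
3. Compare blank-corrected fluorescence per OD at 24 hours.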